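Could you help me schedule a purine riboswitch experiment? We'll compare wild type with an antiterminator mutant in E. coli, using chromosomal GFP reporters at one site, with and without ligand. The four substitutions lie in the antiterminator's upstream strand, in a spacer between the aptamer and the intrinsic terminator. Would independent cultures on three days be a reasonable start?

Plasmid copy number is the usual worry, but your reporters are chromosomal. What could enlarge the job is a mutation that hits two functions through a common part. For instance, a mutation used to separate BRAF kinase dimers also weakens the binding of some drugs, confusing the interpretation of a lost response.

In riboswitches, flipping just four loop-end terminator pairs to break the antiterminator can also impair termination, turning an expected dark mutant bright. That requires changing the terminator, though. Your substitutions lie upstream, leaving its hairpin and U-tract native, so you needn't budget for a graded flip series with aptamer-free partners.

Go ahead with three days. Each day, split fresh cultures of both strains between the ligand conditions, subtract cellular background, normalise to cell density and compare induction.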